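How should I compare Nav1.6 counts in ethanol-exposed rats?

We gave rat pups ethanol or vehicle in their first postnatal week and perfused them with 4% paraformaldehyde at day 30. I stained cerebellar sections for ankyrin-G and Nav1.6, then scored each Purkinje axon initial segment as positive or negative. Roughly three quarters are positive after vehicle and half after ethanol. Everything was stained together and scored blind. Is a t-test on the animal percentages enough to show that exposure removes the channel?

Best answer: Restain before you test anything. Nearly all healthy Purkinje initial segments should carry Nav1.6 by this age, so your vehicle group suggests missed signal. Paraformaldehyde, probably by masking the epitope, or a weak antibody can make a segment that contains the channel look empty. These misses can fall unevenly between groups despite shared processing and blinding. The whole gap could disappear with better detection, so even "reduced Nav1.6" is premature.

1. Perfuse new animals with PBS, followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. Postfix in that mixture overnight.
2. Give the tissue one night in 10% sucrose and one in 30%, freeze it in OCT, and section at 20 µm.
3. Rehydrate and block for at least two hours in 0.1 M phosphate buffer with 10% goat serum and 0.3% Triton X-100.
4. Pilot Nav1.6 antibodies and dilutions on vehicle tissue. Apply the best with anti-Kv1.2 in blocking buffer overnight at room temperature.
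5. Wash three times for ten minutes, add secondaries for two hours, repeat the washes, and mount.
6. Find each segment by the Kv1.2-positive basket cell pinceau around it, since ankyrin-G crowds the granule layer. Confirm that exposed rats have pinceaux too.
7. For each rat, calculate 100 × Nav1.6-positive segments / Kv1.2-identified segments. Compare groups only when controls approach 100%.

This recipe is for mice, so verify both stains in your rats. How much glyoxal contributes apart from antibody choice is uncertain, and you can check by varying only the fixative. If the fractions turn out equal, channel amount or function could still differ, and function needs sodium current recordings.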